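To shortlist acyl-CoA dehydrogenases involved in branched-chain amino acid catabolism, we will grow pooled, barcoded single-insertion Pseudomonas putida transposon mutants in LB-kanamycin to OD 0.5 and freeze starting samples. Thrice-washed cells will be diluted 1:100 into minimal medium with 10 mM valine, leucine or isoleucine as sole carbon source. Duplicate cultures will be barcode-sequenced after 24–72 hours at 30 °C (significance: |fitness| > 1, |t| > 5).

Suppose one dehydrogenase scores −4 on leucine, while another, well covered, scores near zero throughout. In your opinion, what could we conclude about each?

Fitness in this assay is approximately the log₂ change in a mutant's relative abundance, so it measures how much growth depends on a gene when all the others are intact. A 1:100 dilution allows roughly six to eight doublings, depending on final density. A score of −4 means about sixteenfold depletion, or four doublings lost, which is a severe defect. Provided it passes the t threshold in both cultures, the first gene is important for growth on leucine. If its mutants grow normally on valine and isoleucine, the natural candidate role is isovaleryl-CoA dehydrogenase, which complementation and an enzyme assay could confirm.

The zero is harder to interpret. Good coverage makes missing data an unlikely explanation, but could another enzyme be covering for the lost one? That requires only a second expressed dehydrogenase with enough activity on the same substrate, and it is quite plausible here. P. putida encodes many acyl-CoA dehydrogenases, and substrate ranges in this family overlap, particularly for similar molecules such as the isobutyryl-CoA and 2-methylbutyryl-CoA formed from valine and isoleucine. Each mutant retains all of those potential substitutes. An enzyme that normally carries much of the flux could therefore score zero, just as an irrelevant one would, and more replicates would not distinguish them. The strong leucine result shows only that the first gene lacks an adequate backup.

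To resolve this, delete the second gene together with its closest paralogues and test growth, or assay the purified enzyme on the three branched acyl-CoAs. This is especially worthwhile if no dehydrogenase scores on valine or isoleucine.

The first enzyme belongs on the shortlist as a strong candidate for leucine catabolism. The second is individually dispensable under these conditions, but it cannot be excluded from any of the three pathways.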